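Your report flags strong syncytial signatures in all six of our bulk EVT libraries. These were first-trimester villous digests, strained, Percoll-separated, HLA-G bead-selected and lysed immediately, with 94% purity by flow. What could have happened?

My best bet is carryover of syncytial fragments. Digestion breaks syncytium into multinucleated pieces that stain weakly for HLA-G and can follow EVTs through straining, Percoll and beads. Flow may gate them out or count them as positive, and each holds several cells' worth of RNA, so 94% purity can hide substantial syncytial RNA.

1. To check for fragments, revisit the ungated flow data and stain a cytospin of the next eluate for HLA-G, SDC1 and DNA. Before lysis, separate the large multinucleated bodies from the small mononucleated EVTs with a micropipette under a microscope, keeping some as a syncytial reference. A second column may just recapture them. If there are too many to pick, trial a strainer of around 20 µm, which may lose large EVTs, or plate on fibronectin for a few hours and rinse. If that fails, sort live HLA-G-positive singlets, gating on size and DNA content. Whichever you use, recount several hundred objects afterwards.
2. Ambient RNA could contribute too. Compare CGA and CGB by qPCR in the final wash and the pellet. Extra washes and a fresh tube should reduce it.
3. The signature may overlap with real EVT expression, since EVTs express CSH1 and several PSG genes. Check whether CYP19A1 and several CGB genes are also high relative to published first-trimester EVT profiles.

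Start with that gene check, as it needs no tissue. The existing libraries may still serve for EVT-specific genes, but estimate the syncytial contribution per sample and be cautious with shared genes such as FLT1.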